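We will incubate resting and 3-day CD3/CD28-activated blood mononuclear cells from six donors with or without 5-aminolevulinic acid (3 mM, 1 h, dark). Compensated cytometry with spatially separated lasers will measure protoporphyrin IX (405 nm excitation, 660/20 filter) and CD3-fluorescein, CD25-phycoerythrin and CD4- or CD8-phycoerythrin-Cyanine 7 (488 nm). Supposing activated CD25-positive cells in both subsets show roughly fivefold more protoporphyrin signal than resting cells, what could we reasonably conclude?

I think of aminolevulinic acid fluorescence assays as methods built around tumour cells, which are large, metabolically active and usually compared with themselves untreated. They rely on enough porphyrin forming to exceed background, and on that background being known. Three-day T-cell blasts fit well, since they have expanded mitochondria and active heme synthesis. Resting lymphocytes are small and may make very little in an hour.

That makes me wonder whether size and autofluorescence could explain the difference. Blasts are brighter even without treatment, but the matched untreated samples show exactly how much to subtract. They also have roughly two to four times the volume, which could account for a real share of a fivefold difference. That limits any claim about concentration, while leaving the greater amount per cell intact. If resting cells barely exceed background, the exact ratio will also be less secure than its direction.

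Next I consider whether CD25 staining could masquerade as porphyrin, since phycoerythrin is brightest on precisely the activated cells. It is only weakly excited at 405 nm, emits little at 660 nm, and is compensated, while the separated lasers keep its strong 488 nm response out of that measurement. Any residue would also appear in stained cells without aminolevulinic acid, so it is unlikely to produce a treatment-dependent fivefold difference. The 660/20 filter misses the main porphyrin peak near 635 nm, but that costs sensitivity in both groups alike.

I would conclude that, provided the signal depends on aminolevulinic acid, activated CD25-positive CD4 and CD8 T cells accumulate substantially more protoporphyrin IX per cell than resting cells, roughly fivefold under these conditions. This makes preferential photosensitisation of activated T cells plausible. It doesn't yet show selective killing, or separate the contributions of cell size, uptake, synthesis and conversion to heme.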